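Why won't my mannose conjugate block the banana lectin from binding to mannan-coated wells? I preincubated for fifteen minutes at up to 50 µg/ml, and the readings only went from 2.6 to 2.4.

Most likely the assay is saturated. An absorbance of 2.6 is near the top of many assays' useful range, so you could be blocking much of the lectin and barely seeing it. These are the causes I'd consider, in order.

1. There is too much lectin or mannan. Titrate lectin in threefold steps from about 3 µg/ml down to 1 ng/ml, against coatings of 0.1, 1 and 10 µg/ml. Choose the lightest coating that works and a lectin concentration giving about half-maximal binding, with an absorbance near 1. Shortening development alone lowers the reading without removing the excess lectin.

2. The conjugate is too weak a competitor. Mannan offers densely packed sites, whereas 50 µg/ml of a typical mannose-BSA supplies only about 10 to 20 µM mannose, and banana lectin binds single mannoses with roughly millimolar affinity. Check the loading and that the mannose is alpha-linked, then titrate up to 500 µg/ml if supplies allow.

3. The signal isn't sugar-dependent. Banana lectin can bind glycoproteins in the blocker, and HRP itself is glycosylated. Use glycoprotein-free BSA and 0.05% Tween 20, and include wells without mannan and wells without lectin.

To distinguish these on one plate, run the lectin dilution series with buffer, your conjugate, 200 mM methyl alpha-mannoside, and 200 mM galactose as a negative control. If the conjugate works only at lower lectin concentrations, saturation was the problem. If only the mannoside works, your conjugate is too weak. If neither works even with dilute lectin, look to the background wells.

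Fifteen minutes of preincubation is probably enough. It matters more to keep the competitor at full concentration in the well and limit the plate incubation to about thirty minutes, since lectin gradually transfers to the mannan.

If you only need a specificity control, methyl mannoside or soluble mannan will do. If you need to show that the conjugate itself binds, coat it at 5 µg/ml and test directly against unconjugated carrier.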